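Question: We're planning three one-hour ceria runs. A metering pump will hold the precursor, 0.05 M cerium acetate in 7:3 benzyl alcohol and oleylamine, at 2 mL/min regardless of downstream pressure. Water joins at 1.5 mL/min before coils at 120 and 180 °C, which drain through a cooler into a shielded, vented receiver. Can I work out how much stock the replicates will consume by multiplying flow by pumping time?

Best answer: Calculations from pump settings can go wrong when a fluid expands on its way through a reactor. Your water will boil, and usefully so, since the steam is probably what moves the droplets along and prevents blockage. As a result, tube volume divided by liquid flow won't tell you how long they stay hot.

For that to spoil a calculation, however, the answer has to depend on speed inside the coil. Stock consumption is set at the inlet, where your pump holds the rate fixed whatever happens further along.

So multiply as usual. Each run takes 120 mL, and all three take 360 mL. That is 18 mmol of dried cerium acetate in 252 mL of benzyl alcohol and 108 mL of oleylamine.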